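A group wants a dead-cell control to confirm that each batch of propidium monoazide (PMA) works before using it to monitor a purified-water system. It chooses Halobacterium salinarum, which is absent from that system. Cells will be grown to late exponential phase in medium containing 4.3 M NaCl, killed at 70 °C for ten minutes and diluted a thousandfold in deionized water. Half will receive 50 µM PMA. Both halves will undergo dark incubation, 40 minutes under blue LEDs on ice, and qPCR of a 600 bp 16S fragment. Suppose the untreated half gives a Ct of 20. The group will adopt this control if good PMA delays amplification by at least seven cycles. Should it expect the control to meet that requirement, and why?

A seven-cycle delay means moving from Ct 20 to at least 27, or suppressing a little over 99% of amplifiable template. That leaves ample room before the detection limit, so the issue is whether PMA can reach and modify nearly all the DNA.

PMA is normally used in dilute media, and molar salt would weaken the binding of this cationic dye. Here, though, the thousandfold dilution comes first and leaves about 4.3 mM NaCl, which favors binding. The same dilution makes shading by the red pigment or by medium components negligible.

An ordinary dead-cell control also presumes a walled bacterium that stays in one piece and admits dye through damaged membranes. Halobacterium has a protein surface layer that needs high salt, so it should lyse in deionized water, whether or not heating killed every cell. The sample will be essentially released DNA. That removes the penetration barrier and should make suppression easier. Free DNA could be lost in a pelleting step, but the untreated Ct of 20 shows that plenty reaches the reaction.

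The organism carries many genome copies, so dye exhaustion deserves a quick estimate. Around a million cell equivalents per milliliter, each with a few dozen genomes, gives on the order of 0.1 µM base pairs, far below 50 µM PMA. A 600 bp target offers many sites for a blocking lesion, and 40 minutes of blue light should be ample for activation, with ice limiting heating. Since both halves are illuminated, light damage alone should not create the difference.

The group should expect the control to meet its requirement and can adopt it as a test of PMA's binding and photochemical activity, though it will not demonstrate entry into intact dead bacteria. I would include a no-template reaction to confirm that background lies well beyond Ct 27. I am quite confident that good dye will exceed seven cycles, although the exact delay has to be measured.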